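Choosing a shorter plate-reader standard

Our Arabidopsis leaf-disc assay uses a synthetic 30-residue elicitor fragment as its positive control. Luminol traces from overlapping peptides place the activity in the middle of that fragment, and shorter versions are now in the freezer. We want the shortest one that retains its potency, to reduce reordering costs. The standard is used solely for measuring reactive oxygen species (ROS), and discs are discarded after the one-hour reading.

Trimming synthetic peptides is the usual approach, though it can miss segments that cause cell death only as carrier fusions. This standard serves ROS measurements alone, so proceed with peptides.

1. Test each at 1 µM beside the 30-mer and solvent, which define the full response and background.
2. Retest negatives at 10 µM to catch weak activity.
3. Titrate active peptides and compare half-maximal concentrations, since one high dose hides potency losses.
4. Adopt the shortest that matches the 30-mer. Record readout, format and dose, because the minimum depends on them.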